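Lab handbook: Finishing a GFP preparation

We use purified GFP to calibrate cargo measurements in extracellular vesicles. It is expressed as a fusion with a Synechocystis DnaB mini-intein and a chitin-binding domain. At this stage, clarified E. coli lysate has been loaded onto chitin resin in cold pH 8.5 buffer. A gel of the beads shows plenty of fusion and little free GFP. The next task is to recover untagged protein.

The balance of free and fused protein on a gel records only the cleavage that has happened so far. Inside isolated vesicles, DnaB and NS3 linkers appear to go no further, so poor release means changing production. This fusion sits on resin in a buffer you control, where the standard cleavage incubation works.

1. Wash with cold pH 8.5 buffer to remove contaminants while keeping cleavage slow.

2. Flush with three column volumes of cleavage buffer at pH 7.0, because lowering the pH promotes this intein's C-terminal cleavage.

3. Close the column and leave it overnight at room temperature, since the reaction takes hours.

4. Elute in the same buffer. GFP flows out while the binding domain holds the intein on the resin.

5. Run the eluate and a bead sample on a gel to see how much fusion remains. If there is plenty, incubate for another day and elute again, as the rate varies with the attached protein.

6. Measure the GFP concentration and freeze aliquots so that each calibration uses the same stock.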